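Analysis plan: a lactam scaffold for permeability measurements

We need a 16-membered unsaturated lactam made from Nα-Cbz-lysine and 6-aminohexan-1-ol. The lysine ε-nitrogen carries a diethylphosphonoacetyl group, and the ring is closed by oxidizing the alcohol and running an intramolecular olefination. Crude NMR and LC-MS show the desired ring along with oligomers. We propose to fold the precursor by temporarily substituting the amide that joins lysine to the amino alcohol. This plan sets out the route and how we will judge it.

The proposed site is suitable, and we will use a 2,4-dimethoxybenzyl (Dmb) group there. Dmb on the central amide can stop closure when that nitrogen is attached to the aldehyde's α-carbon, probably by obstructing attack. Such precursors need it on the lysine ε-nitrogen instead. Aminohexanol, however, leaves five methylene groups between the nitrogen and the aldehyde group, so that crowding is absent.

1. Condense the amino alcohol with 2,4-dimethoxybenzaldehyde in methanol, then reduce the imine with NaBH₄.
2. Separately, acylate Nα-Cbz-lysine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane.
3. Join the fragments with PyAOP and DIPEA. Secondary amines couple slowly, so confirm by NMR that the product is the amide and its hydroxyl remains free.
4. Oxidize with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes. Wash with thiosulfate and bicarbonate.
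5. Add the crude aldehyde over two hours to Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2 equivalents) and triethylamine (4 equivalents) in THF, finishing near 5 mM. Stir overnight at room temperature, then work up and purify.
6. Remove Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours.

The main outcome will be the isolated yield of cyclic monomer over oxidation and closure. Mass spectrometry will distinguish monomer from dimer, and a vinyl coupling near 15 Hz will establish the E-alkene. We will also record any remaining aldehyde. Doubled NMR signals before deprotection may come from amide rotamers, so we will warm the sample before assigning them to impurities.

The benefit of folding is uncertain at this ring size. We will therefore run the first closure on a small scale beside the unsubstituted precursor and the ε-substituted isomer. Unless either is clearly better, we will scale up the route as proposed.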